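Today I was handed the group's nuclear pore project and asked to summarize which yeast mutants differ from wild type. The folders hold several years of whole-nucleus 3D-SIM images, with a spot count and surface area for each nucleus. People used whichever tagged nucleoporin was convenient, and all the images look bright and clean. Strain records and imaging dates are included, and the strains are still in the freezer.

The natural first move is to pool the wild types and test each mutant against them. But counts can differ systematically between nucleoporins, so I might merely discover who used which tag. Grouping by brightness or subcomplex would not rescue that.

I will sort by nucleoporin, fluorophore and experiment, then divide each count per area by its own stage-matched control mean. Only those ratios get compared across replicates. Mutants lacking such a control need reimaging. Since I cannot predict the offsets, each marker also needs a replicated wild-type baseline, imaged beside our original strain.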